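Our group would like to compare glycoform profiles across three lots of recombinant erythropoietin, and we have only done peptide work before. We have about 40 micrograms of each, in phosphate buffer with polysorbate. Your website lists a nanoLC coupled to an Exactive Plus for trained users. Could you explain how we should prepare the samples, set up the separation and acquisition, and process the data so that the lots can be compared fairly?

I would compare the lots as glycopeptides, which builds on your experience and avoids the crowded spectra of intact erythropoietin.

Prepare three 8 microgram replicates per lot, practising on spare erythropoietin first. Remove polysorbate by precipitating overnight in four volumes of cold acetone, since ultrafiltration retains its micelles. Redissolve, reduce, alkylate and split between overnight trypsin and Glu-C digests at 1:20. Trypsin covers Asn83 and Ser126, while Glu-C separates Asn24 from Asn38. Desalt on C18, avoiding warm acid, which removes sialic acids.

Inject about 200 ng onto C18 and run 2 to 45% acetonitrile in 0.1% formic acid over 60 minutes. Acquire m/z 600 to 2500 at 70,000 resolution with in-source fragmentation off. The Exactive Plus cannot isolate precursors, so assignments rest on mass and retention, supported by all-ion fragmentation if HCD is fitted. Randomise the order and inject a pool every fifth run.

In Skyline, integrate one glycoform list across all samples, including acetylated sialic acids and summing charge states. Express each glycoform as a percentage of its site's total, and judge lot differences against preparation variability.

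If recovery or signal is poor, treat an aliquot with sialidase to simplify the profile, sacrificing sialylation information. If overall sialylation is your priority, labelled released glycans on HILIC with fluorescence detection quantify it better.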